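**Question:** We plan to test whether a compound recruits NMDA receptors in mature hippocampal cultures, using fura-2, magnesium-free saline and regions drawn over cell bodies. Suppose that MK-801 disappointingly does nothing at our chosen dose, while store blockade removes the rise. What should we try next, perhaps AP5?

**Best answer:** You'd be making a third test through the same window, and whatever lies outside it escapes every time. Muscle oxygen probes have a similar problem: two detector spacings can agree while both understate a change, probably because both sample overlying fat.

Your window is the soma. Cerebellar granule cells can show your pattern despite substantial NMDA receptor influx, probably in neurites. I'd suspect, without assuming, that hippocampal cells can too, so AP5 might only reinforce a false negative.

Change the measurement instead. Image neurites and the whole field at several compound concentrations, checking that each region detects NMDA. Then measure ten-minute ⁴⁵Ca uptake with and without MK-801, starting at 0.5 µM and subtracting blocker-only controls. If those receptors contribute, MK-801 should reduce the evoked uptake.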